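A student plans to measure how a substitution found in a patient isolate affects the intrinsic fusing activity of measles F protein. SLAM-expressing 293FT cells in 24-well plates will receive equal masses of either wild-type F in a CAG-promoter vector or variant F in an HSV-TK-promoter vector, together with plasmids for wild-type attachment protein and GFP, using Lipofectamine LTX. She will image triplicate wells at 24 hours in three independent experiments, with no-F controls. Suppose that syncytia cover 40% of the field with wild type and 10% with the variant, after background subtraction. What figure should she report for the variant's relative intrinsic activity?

She cannot report an intrinsic activity from these data. The tempting figure, 25%, compares constructs that differ in promoter as well as F sequence. Could the variant simply be scarcer at the cell surface? That is very plausible here, because CAG is far stronger than HSV-TK in 293-derived cells, often by roughly tenfold or more. Since fusion depends on surface F density, even a fully active variant could give this reduction. Equal DNA masses, replication and background subtraction do not correct it. She should put both genes in the same vector, measure surface F by flow cytometry or biotinylation, and compare fusion at matched surface levels, below saturation of the assay.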